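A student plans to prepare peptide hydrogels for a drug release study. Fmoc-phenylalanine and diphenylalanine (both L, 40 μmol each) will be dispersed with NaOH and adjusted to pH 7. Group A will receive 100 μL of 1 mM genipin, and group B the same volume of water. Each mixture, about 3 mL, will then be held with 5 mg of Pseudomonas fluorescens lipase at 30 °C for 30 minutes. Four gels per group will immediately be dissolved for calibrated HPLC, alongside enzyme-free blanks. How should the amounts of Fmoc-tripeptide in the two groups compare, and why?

Let's start with what the HPLC responds to. Once we dissolve a whole gel, the calibrated peak measures Fmoc-triphenylalanine through its UV absorbance, whether it was in fibres or free in solution. Stiffness and mesh size no longer matter. If the lipase made nothing, we would see the starting materials and no new peak, just as in the enzyme-free blanks.

Could genipin lower that peak by consuming the dipeptide? It reacts with primary amines, and diphenylalanine has one. But 100 μL of 1 mM is only 0.1 μmol against 40 μmol of dipeptide. Even complete reaction would remove about 0.25%, or 0.5% if we allow two amines per genipin. We would need at least ten times more to see a loss above ordinary gel-to-gel scatter.

The lipase deserves a closer look, because 5 mg is at most roughly 0.15 μmol of enzyme, comparable to the genipin. However, genipin is only about 33 μM, and its amine chemistry usually takes hours even at millimolar concentrations. We give it 30 minutes at pH 7 and 30 °C, with a large excess of dipeptide amines competing. To matter, it would have to inactivate a sizeable fraction of the enzyme early on, whereas we expect only slight modification, mostly of surface lysines.

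Could genipin hide or mimic the product? The tripeptide's amino terminus is capped by Fmoc and its side chains have no amines, so genipin has nothing to tie it up through. Any dipeptide adducts would be scarce and unlikely to coelute with it.

So we expect essentially the same amount of Fmoc-tripeptide in A and B, within experimental scatter, and little or none in the blanks. The lipase sets the yield from identical substrates, and genipin is too scarce and too slow to change it appreciably.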